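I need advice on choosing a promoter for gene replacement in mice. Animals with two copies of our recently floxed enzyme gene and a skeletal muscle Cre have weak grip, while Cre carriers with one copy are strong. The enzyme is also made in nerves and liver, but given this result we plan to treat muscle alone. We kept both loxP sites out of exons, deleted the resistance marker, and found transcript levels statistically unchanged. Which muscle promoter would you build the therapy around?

Hold the promoter order, because muscle is not yet established as the target. Even a carefully built floxed gene with normal-looking transcript levels can be almost inactive, so the weakness might originate in nerves or liver.

Test grip in Cre-free homozygotes, wild types and both current groups at one age, and blot all three tissues for the enzyme. If Cre-free homozygotes are normal, proceed with a muscle creatine kinase promoter. If they are intermediate, muscle deletion explains only the added weakness. If they are equally weak, use muscle-restricted rescue to test the location before committing to a therapy.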